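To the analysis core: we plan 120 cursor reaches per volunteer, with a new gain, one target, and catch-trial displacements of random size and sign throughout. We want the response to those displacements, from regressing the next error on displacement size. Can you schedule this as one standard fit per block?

Your fit spans a whole block, and pooling can mask a response confined to one part, much as whole-cell assays conceal a signal suppressed at just one membrane. In unperturbed reaching, large early errors from learning the gain dominate a regression on current error and lower the rate, so we would use only the steady state.

That distortion needs those errors to be the predictor. Yours is a randomly assigned displacement. Catch trials also keep restarting learning, so the steady-state window method doesn't apply, and your regression is the accepted one.

We'll schedule one fit per block, regressing next error on signed displacement size, and report it as the rate of adaptation to imposed perturbations.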